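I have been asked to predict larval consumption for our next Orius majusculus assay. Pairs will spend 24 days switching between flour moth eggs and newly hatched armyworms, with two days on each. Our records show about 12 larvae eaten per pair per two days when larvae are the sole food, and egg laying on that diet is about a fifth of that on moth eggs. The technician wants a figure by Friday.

Six larval periods at 12 each would make 72, but that baseline describes chronically underfed bugs. Mine will arrive full of eggs and can probably coast on reserves until the next serving. I should multiply the baseline by about 0.3, giving 3.6 per period, or roughly 22 per pair overall. That is just 15% of the 144 expected on larvae continuously. The multiplier has little evidence behind it, so I will pilot several cycles beside a larvae-only group, offering both the same surplus and correcting survivor counts with predator-free dishes.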